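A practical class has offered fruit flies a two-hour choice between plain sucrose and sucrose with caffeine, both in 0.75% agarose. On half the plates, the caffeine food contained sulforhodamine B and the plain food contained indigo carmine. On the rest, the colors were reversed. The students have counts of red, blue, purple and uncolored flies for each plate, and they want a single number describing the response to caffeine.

Gut color records a fly's choice provided that both dyes stay visible. That condition can fail with papaverine, which makes indigo carmine less visible over time and must be kept in the red food. The compound here is caffeine, for which this problem has not been reported, so the usual calculation applies to all the plates.

Red and blue flies each ate one food, and purple flies ate both. The preference for red among feeders is therefore I = (red − blue)/(red + blue + purple).

Let P be the preference for caffeine and d the bias toward the red dye, and assume that they add approximately. With caffeine in red, the mean index is I₁ = P + d. With caffeine in blue, choosing caffeine counts against red, so I₂ = −P + d. Subtraction removes the dye bias and gives P = (I₁ − I₂)/2.

The students should keep plates on which at least half the flies are colored, average I within each arrangement, and report P with participation alongside it. A negative P means that the flies avoided caffeine.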